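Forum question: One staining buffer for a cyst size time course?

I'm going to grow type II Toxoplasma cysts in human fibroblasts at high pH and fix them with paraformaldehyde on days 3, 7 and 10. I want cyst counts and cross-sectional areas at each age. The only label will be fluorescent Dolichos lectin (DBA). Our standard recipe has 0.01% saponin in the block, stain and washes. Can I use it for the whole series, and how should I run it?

Best answer: Yes, use it for all three ages.

Leaving detergent in the buffers is a problem when you are locating the membrane protein GRA5 in mature cysts. There it can erase staining at the edge and give a false impression that the protein has moved. Your only label is DBA, and continuous saponin reveals the wall in both young and mature cysts across your age range.

Here is the procedure:

1. Rinse the coverslips gently with phosphate-buffered saline and fix in 4% paraformaldehyde for 10 minutes.
2. Quench with 0.1 M glycine and rinse.
3. Block and permeabilize for 30 minutes at room temperature in 0.01% saponin with 3% fetal bovine serum.
4. Dilute the DBA in that same solution and incubate in the dark, using your usual concentration and time for every age.
5. Wash in the same solution, give a final saline rinse, and mount.
6. Choose fields by a preset pattern so that you don't favor large or bright cysts. Use exposure settings that avoid saturating the wall.
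7. Code the images, count the DBA-outlined cysts per unit area, and trace each one at its widest focal plane. Decide beforehand how to handle cysts touching the image border.
8. Summarize counts and areas for each independent culture, then compare ages using those summaries.

There is no benefit here in cutting saponin down to one short exposure, as people do to protect GRA5. That would leave your day 3 walls unstained, and you would undercount the youngest cysts.

Continuous 0.2% Triton X-100 also reveals the wall, and it is the one to choose if you ever add a day 1 sample. For days 3, 7 and 10, stay with your standard saponin recipe.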